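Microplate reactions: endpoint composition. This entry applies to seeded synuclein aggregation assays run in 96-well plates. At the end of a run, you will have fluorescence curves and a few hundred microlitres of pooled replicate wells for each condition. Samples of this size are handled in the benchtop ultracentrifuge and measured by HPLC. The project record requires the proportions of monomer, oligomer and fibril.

1. Reserve some resuspended sample to measure total concentration.
2. Centrifuge the rest without sucrose (100,000g, 30 minutes). This removes fibrils from dense oligomers, which could otherwise join them in 50% sucrose.
3. Calculate s, supernatant over total concentration. The fibril share is 1 − s.
4. Fractionate the supernatant on 10–50% sucrose (113,000g, 4 hours), because it may contain oligomers. Divide s proportionally between the monomer control's zone and everything deeper, which counts as oligomer.
5. Verify fibril clearance by microscopy, since rotors differ and the evidence mostly concerns one variant.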